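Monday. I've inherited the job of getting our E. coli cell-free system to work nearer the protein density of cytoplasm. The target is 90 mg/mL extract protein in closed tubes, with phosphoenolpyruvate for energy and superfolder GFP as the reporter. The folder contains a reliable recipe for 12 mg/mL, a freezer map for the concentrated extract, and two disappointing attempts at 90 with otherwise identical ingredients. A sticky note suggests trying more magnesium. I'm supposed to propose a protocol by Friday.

I could follow the sticky note, but magnesium alone is unlikely to fix extract this dense. What bothers me is that the extract went up more than sevenfold while the nucleoside triphosphates (NTPs) stayed put. Concentrated batch reactions want more NTPs, and without them they can make far less protein than dilute ones. I can't borrow an optimum from the 12 mg/mL recipe, where high NTPs would be inhibitory.

First I'll assay the stock myself, to be sure that 90 means protein and doesn't include RNA. Then I'll make an NTP-free premix and a separate nucleotide stock. My 1× will be ATP and GTP at 1 mM apiece, with CTP and UTP at 0.67 mM apiece.

The main experiment crosses 12 and 90 mg/mL with 1×, 2× and 3×, three tubes each. The familiar starting point of 2× with roughly 14 mM added magnesium belongs to creatine phosphate, and phosphoenolpyruvate may peak elsewhere. I'll keep enough extract to go on toward 6× if the curve hasn't flattened.

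Magnesium comes after that, as a series around the best NTP level. I need to allow for what the extract brings in, and for roughly 3.3 mM more magnesium-binding nucleotide with every 1× step.

I don't trust whole-tube fluorescence against so much background. I'll run the samples unboiled on SDS-PAGE, with purified GFP standards on each gel, and quantify the fluorescent bands.

Before Friday I want to see two things hold on different days: added NTPs lift the dense reaction, and its optimum sits above the dilute one's. The evidence behind these amounts is narrow, so that check matters. Getting near the 12 mg/mL yield would count as success. I won't describe a rescue as proof that transcription lacked substrates, since ATP or ADP alone can also restore activity and the cause is still open.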